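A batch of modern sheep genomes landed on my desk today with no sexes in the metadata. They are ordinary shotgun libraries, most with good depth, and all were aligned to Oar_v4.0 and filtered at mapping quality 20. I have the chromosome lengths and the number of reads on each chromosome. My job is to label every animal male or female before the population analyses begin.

On this assembly I should expect X-to-autosome coverage near 0.74 in females and 0.42 in males, however deep the sequencing. The human female cutoff of 0.80 would leave typical ewes unassigned.

I'll divide X reads per base by each autosome's reads per base and average the 26 ratios to get Rx, with an interval of ±1.96 × SD/√26. Then I'll plot everyone, confirm two clusters and put my cutoffs in the gap, starting with XX for lower bounds above 0.65 and XY for upper bounds below 0.50. The rest stay undetermined. Those values are provisional, so I'll ask for known-sex animals to check them.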